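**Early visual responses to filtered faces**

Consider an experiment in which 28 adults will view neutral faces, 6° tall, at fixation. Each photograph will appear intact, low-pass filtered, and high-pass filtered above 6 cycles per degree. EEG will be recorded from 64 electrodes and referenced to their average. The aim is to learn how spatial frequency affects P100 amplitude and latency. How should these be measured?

Measure every condition at PO7 and PO8. In such recordings, small, central high-pass faces can produce a negative peak at O1, O2 and Oz, so the maximum there may not be a P100. First plot each condition separately at all five sites and confirm positive lateral peaks, because a collapsed average can hide the reversal.

Results differ between laboratories, including on whether the high-pass P100 is earlier or later, and smaller or larger, so assume no order. Choose one window covering every condition's peak, starting with 60 to 140 ms and extending it as needed.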